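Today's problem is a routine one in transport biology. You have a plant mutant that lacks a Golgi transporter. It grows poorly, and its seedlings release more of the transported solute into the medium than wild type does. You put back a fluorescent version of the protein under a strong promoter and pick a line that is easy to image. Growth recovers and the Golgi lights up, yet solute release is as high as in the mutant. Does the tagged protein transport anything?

The words that would stop a membrane biologist are "strong promoter". Flooding a cell with a Golgi transporter can raise efflux as much as removing it. In the mutant, solute apparently stays in the lumen and gets secreted. In your bright line, a little protein may reach the plasma membrane and let solute straight out. You would hardly see it beside those puncta, and growth can recover regardless. So this measurement cannot tell a dead protein from a working one.

What should you do? Put the fusion into the mutant under its own promoter, take at least two independent lines, and check that their transcript levels are near wild type. Assay them beside wild type and the mutant, dividing released tracer by released plus retained tracer. If efflux returns to normal, the fusion works.

Overexpression is a separate experiment. Do it in wild type against an empty vector, where a rise cannot mean failed rescue. The surface route is inferred and has not been measured directly, and not every transporter behaves this way, so test yours.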